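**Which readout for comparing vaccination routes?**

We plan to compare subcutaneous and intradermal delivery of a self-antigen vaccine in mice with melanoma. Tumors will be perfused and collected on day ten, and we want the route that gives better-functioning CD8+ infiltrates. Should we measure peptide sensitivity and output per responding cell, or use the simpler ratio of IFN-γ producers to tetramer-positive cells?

**Best answer**

Many people would ask about blood cells contaminating the tumors, but your perfusion limits that.

I would look at how cells qualify for the total. When admission depends on a signal that damage can remove, badly affected cells are left out, and the population looks healthier than it is. In cultured axons, the drug jasplakinolide preserves the spectrin scaffold in most places but inexplicably strips some stretches bare. Scoring only where spectrin remains exaggerates the protection.

Your admission ticket is tetramer binding, which probably needs more receptors, or tighter binding, than some tumor T cells can offer. Hours of plentiful peptide can still trigger them, and even a feeble producer scores positive. Your ratio would be inflated, and might reward whichever route leaves more cells unstained.

Take the first option. In recently vaccinated, self-reactive infiltrates, detection failure can outweigh the loss of IFN-γ, so tetramer counts cannot anchor a functional fraction. Stimulate for five hours with 1 µg/mL peptide and tenfold dilutions, adding brefeldin A after the first hour, and keep CD3-low and CD8-low cells in your gates. Normalize each curve to its top dose, checking that it plateaus. Then compare routes on intermediate-dose responses, and on IFN-γ brightness, TNF-α coproduction and CD107a among responders, with spleen alongside.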